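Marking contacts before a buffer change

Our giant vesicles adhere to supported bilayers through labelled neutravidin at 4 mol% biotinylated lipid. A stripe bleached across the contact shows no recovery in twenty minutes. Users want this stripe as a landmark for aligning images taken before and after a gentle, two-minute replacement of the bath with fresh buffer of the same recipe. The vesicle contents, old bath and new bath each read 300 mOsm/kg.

1. Compare the osmometer readings. A strong hyperosmotic shock opens blisters that stretch bonds and push them aside, even when bleaching shows no recovery. These readings match, so nothing drives blistering and the stripe is a sound landmark.
2. Bleach the stripe and take a reference image, because alignment needs its starting position.
3. Change the buffer and cover the chamber, since evaporation would concentrate the bath.
4. Align on the stripe as usual. Expect an otherwise evenly bright contact, because the bonds have received no new load.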